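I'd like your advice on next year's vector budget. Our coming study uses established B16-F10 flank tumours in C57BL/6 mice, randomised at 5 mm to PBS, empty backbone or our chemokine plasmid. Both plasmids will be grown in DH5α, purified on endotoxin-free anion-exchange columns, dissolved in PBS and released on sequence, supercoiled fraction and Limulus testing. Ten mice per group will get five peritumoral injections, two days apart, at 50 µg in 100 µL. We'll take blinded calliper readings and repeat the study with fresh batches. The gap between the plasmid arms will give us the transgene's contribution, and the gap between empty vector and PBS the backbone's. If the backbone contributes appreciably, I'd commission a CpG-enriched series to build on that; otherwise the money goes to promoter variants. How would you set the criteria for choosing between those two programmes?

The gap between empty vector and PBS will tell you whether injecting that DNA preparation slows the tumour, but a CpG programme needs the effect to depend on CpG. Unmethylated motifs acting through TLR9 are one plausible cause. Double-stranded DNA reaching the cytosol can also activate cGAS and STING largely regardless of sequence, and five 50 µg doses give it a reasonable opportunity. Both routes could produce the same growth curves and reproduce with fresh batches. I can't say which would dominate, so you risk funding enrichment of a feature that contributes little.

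Both explanations also assume that DNA is the active ingredient. What else does the vector syringe contain that the PBS syringe lacks? The plasmid comes from bacteria, and Limulus testing detects endotoxin while missing other stimulants, such as lipoproteins. I cannot tell whether enough survives the columns to slow a tumour, but fresh batches made the same way could carry the same residue.

I would therefore require the effect to survive a different kind of purification. Triton X-114 phase extraction removes lipid-bearing contaminants without changing the sequence. Treat both plasmids identically, and compare growth curves for PBS, column-only backbone and extracted backbone from one batch, matched for dose and supercoiled fraction.

If the delay disappears with extraction, contamination is the likely cause and the money should go to promoters. If a worthwhile delay remains, include CpG-methylated extracted backbone in the repeat to address the sensing route. Fund enrichment only if the benefit survives extraction, recurs and is clearly reduced by methylation.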